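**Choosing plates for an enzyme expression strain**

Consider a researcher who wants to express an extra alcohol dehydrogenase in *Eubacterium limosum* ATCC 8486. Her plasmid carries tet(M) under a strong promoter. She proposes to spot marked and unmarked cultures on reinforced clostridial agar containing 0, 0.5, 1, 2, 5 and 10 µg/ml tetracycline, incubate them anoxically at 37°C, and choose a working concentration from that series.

A second, related antibiotic is worth testing when the first cannot tell marked cells from unmarked ones. That can happen with ampR in this species, for which carbenicillin is the drug to use on plates.

Here, however, the gene is tet(M). When strongly expressed, it allows selective growth on tetracycline agar at about 0.5–5 µg/ml, a range that her series samples several times. Another drug would add nothing to the decision. She should run the tetracycline series as proposed, choose a dose comfortably within the selective range, and transform with the usual no-DNA control.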